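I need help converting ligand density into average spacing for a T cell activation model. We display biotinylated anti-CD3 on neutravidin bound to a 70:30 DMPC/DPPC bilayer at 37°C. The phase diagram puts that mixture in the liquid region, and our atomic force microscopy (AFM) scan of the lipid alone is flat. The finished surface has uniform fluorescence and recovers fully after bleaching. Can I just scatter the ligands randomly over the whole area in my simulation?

First repeat the AFM at 37°C, scanning 3 µm fields before and an hour after adding your working concentration of neutravidin. Binding can apparently induce gel nanodomains this near melting, which your diagram and protein-free scan would miss. Fluorescence stays uniform and recovers around them, yet ligands might not sample the whole area, making your spacings wrong. Next, compare diffusion against similarly coated DMPC, since a small, consistent deficit suggests obstacles. The gel interpretation is tentative, but if either check raises doubts, switch to a DMPC-richer mixture and retest before assuming random placement.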